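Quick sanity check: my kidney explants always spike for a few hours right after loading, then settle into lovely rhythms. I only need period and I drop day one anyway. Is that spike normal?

Yes, that's normal. Freshly loaded explants often give a burst of light as they respond to cutting, fresh medium and the temperature change. Dishes exposed to room light can also glow briefly. With clean rhythms afterwards, there's no reason to change your protocol.

For the period analysis, a few habits help:

- Remove the first 24 hours before detrending, so the spike can't distort the baseline.
- Fit at least three full cycles, ideally four or five, using the same window for every dish.
- If a spike ever trails into day two, refit from 36 hours and check that the period barely moves.

Just mention the excluded day in your methods and carry on.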